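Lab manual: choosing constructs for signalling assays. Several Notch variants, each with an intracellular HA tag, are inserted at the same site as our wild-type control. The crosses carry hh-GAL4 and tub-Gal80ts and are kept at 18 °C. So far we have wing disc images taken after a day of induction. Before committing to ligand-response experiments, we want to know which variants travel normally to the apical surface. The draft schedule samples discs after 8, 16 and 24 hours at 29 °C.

The first sample, at eight hours, is probably too late to catch the start of the journey. Two hours of release from Gal80ts can already produce detectable Notch in isolated cells, while it is still in the endoplasmic reticulum (ER). Longer induction superimposes old and new protein, obscuring the order of events.

1. Move larvae from 18 °C to 29 °C for two hours, including the wild type as a reference.
2. Fix one group at once and return the others to 18 °C. Repression resumes, letting you follow the early protein.
3. Search the posterior compartment at high magnification, using the anterior as background. Expect scattered positive cells among unlabelled neighbours. Their separation gives single-cell resolution without clones.
4. Collect stacks through the whole cell height and stain for Calnexin. The earliest puncta surround the nucleus, lie below an apical scan, and are easily mistaken for endosomes.
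5. Lengthen the pulse if no cells appear, or shorten it if they merge, since you need distinct cells.
6. Fix chase groups at one, two and four hours. Expect Golgi signal apical to the nucleus at one hour (Golgin84), the entire apical membrane at two (compare endogenously tagged Notch), and also endosomes and nuclei at four (Rab5, Rab7, DNA stain). Markers matter because appearance alone is ambiguous.
7. Advance variants that follow the wild-type order. Do not require a subapical honeycomb, which takes roughly 14 hours of induction. Nuclear HA suggests cleavage, but target genes may remain undetectable, so test signalling separately.

This schedule has only qualitative support from Notch with this driver in wing discs. Confirm it with your control, and recalibrate if the driver or Gal80ts dose changes. A variant that passes has no gross delivery defect, although it could still travel somewhat more slowly.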